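An anti-infective that barely outperforms its solvent in mice is easily dismissed as weak. Yet the common solvent mixture of DMSO and polyethylene glycol can itself curb bacteria and inflammation, leaving the drug little disease to treat.

Similarly, L-serine prolongs the survival of non-dividing yeast, and its mirror image, D-serine, seems an ideal blank because it cannot replace the nutrient. At high doses it also extends life, for unknown reasons. Both comparisons subtract part of the effect being sought.

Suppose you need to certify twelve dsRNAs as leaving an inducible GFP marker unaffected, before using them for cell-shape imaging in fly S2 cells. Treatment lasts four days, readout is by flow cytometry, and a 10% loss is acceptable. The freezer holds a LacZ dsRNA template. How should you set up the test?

"Unaffected" needs a baseline, and LacZ is the tempting one. Like the solvent and D-serine, though, it is a treatment. It can lower reporter expression, possibly through one accidental match to a fly transcript, although the evidence is thin. You would then certify dsRNAs that dim the marker just as much. Establish that the control is neutral first.

1. Search both strands for 19-nucleotide matches to fly transcripts, preferring a control with none.
2. Put untreated wells and a second, unrelated dsRNA on every plate, induced identically.
3. Estimate each control's per-cell intensity relative to untreated cells across independent experiments.
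4. If one control is low, replace it. If both are equally low, suspect dsRNA treatment generally and keep dose-matched controls as the baseline.
5. Certify only dsRNAs that pass against both accepted controls.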